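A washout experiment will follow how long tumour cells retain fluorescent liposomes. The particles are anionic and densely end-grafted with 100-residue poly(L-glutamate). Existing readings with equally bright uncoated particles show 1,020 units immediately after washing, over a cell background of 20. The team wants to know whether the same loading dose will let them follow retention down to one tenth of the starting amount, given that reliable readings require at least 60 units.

Fluorescence is background plus light from associated particles. Below saturation, bare particles give S = A + bkD, where A is autofluorescence, b is brightness, D is dose and k is association per dose. A coating multiplies k by r. At m times the dose, with fraction f retained, the reading is therefore F = A + fmr(S − A).

Reusing the old calibration assumes r = 1 and predicts a comfortable 120 units. However, dense poly(L-glutamate) grafts can shield liposomes without much changing their charge, making r about 0.1. The endpoint then reads only 30. Reaching 60 requires m = 4, and restoring 120 requires m = 1/r = 10.

The value of r depends on both polymer and attachment. It is roughly 10 for poly(L-glutamate) adsorbed over poly(L-arginine), and can exceed 1 for grafted hyaluronan in CD44-rich liver cancer cells.

Because the poly(L-glutamate) values reflect one ovarian line and linearity is assumed, test m = 1, 3, 10 and 20 beside bare particles in the intended cells. The coated-to-bare ratio of net, brightness-corrected signal per dose gives r within the linear range. Choose a dose that clears the threshold with acceptable viability and wash background.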